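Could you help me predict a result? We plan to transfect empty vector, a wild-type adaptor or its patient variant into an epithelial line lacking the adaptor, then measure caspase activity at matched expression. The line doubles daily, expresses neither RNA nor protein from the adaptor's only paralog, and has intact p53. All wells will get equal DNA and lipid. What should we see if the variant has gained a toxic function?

Transfection stress is the usual concern, but your vector wells get the same DNA and lipid load and will account for it.

A line that lacks one protein can still contain another that does its job. Added wild type may then become toxic, probably because the two activities sum, and leave the variant looking no worse. That requires a relative to be present, however, and your cells don't make the only candidate. There is nothing to knock down.

Run the three conditions as planned, in independent experiments, and divide each reading by the vector value. A toxic gain should give more caspase activity than either wild type or vector, whereas a simply inactive variant should sit near vector.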